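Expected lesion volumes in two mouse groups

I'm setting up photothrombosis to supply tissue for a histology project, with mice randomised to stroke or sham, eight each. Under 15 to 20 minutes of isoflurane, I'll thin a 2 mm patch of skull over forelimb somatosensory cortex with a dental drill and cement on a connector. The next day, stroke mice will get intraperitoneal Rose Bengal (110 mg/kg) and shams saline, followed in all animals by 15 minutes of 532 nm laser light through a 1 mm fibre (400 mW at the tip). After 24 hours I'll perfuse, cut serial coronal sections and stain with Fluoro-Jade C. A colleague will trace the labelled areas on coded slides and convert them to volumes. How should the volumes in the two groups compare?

Photothrombosis relies on green light exciting circulating Rose Bengal, which generates singlet oxygen, damages endothelium and clots the illuminated vessels. A saline sham stays undamaged only if the surgery and light are harmless by themselves. Haemoglobin also absorbs strongly at 532 nm and turns that light into heat, and Fluoro-Jade C labels degenerating neurons whatever killed them.

Careful skull thinning should cause little more than slight superficial injury, but the laser dose here is a serious problem. A 1 mm fibre has an area of about 0.008 cm², so 400 mW gives roughly 50 W/cm² at the tip and delivers 360 J over 15 minutes. Photothrombosis through such a fibre needs only something like 10 to 20 mW. Much of the green light will be absorbed within a millimetre or two, and even allowing for reflection, conduction and blood flow, a rough estimate of the local temperature rise is tens of degrees. Sustained for that long, it will kill cortex without any dye.

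Both groups should therefore have substantial lesions, and the sham volumes will not be near zero. The Rose Bengal lesions may be larger because thrombosis can extend beyond the burn, but the groups could overlap considerably, and the size of the gap cannot be predicted. A coagulated core may also stain poorly or fall out of sections, making traced volumes underestimate the damage. Subtracting the sham volume would not rescue the project, because the stroke tissue would still contain mixed thermal and ischaemic injury.

Before using these sixteen mice, measure the output with a power meter and reduce it to roughly 10 to 15 mW. Pilot a few animals with and without dye, and proceed once dye plus light gives a defined infarct while drilled, illuminated saline shams show essentially no labelling.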